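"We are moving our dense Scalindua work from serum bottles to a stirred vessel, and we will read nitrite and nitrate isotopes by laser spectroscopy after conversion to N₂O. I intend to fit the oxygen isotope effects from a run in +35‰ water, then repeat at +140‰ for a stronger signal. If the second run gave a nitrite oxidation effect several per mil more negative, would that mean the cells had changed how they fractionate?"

A true isotope effect is independent of the water label, but fitted ones drift with it in dense Scalindua cultures. Your shift has the expected direction, so it would not establish a physiological change.

Divide each biomass batch among four waters, from unlabelled to your strongest, with triplicate runs. Fit each run separately, including exchange, and plot the oxygen effects against water δ¹⁸O. This displays the drift without removing it. Combine estimates only if they are precise, consistent and more than echoes of their priors. Otherwise, publish them by water, with the range as your uncertainty.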